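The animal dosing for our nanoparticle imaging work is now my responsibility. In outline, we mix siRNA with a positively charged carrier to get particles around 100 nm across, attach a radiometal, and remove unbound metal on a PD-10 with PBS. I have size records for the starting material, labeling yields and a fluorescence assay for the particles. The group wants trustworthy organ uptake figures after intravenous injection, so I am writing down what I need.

Particles held together by charge can enter a desalting column uniform and emerge in PBS with a second, micron-sized population. My starting size records therefore can't vouch for the syringe contents. If I inject straight from the pool, I might count blocked lung capillaries as uptake.

So I need to filter, and only afterward work out doses. I'm wary of losing fragile material, but a loss near one fifth is affordable. Even an alarming aggregate peak needn't represent much mass, because light scattering exaggerates big objects.

I'll begin with a dry run using stable metal and take sizes after the labeling, the column and the filter. To pass, the filtrate must have just one population and a polydispersity index below roughly 0.3. I'll also run agarose lanes with and without heparin, expecting free siRNA in the heparin lane alone. If the labeled particles are already close to 200 nm, the membrane will catch them too, so I'll keep chelator loading as low as good labeling allows.

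On the day, I'll wash the column with about 25 mL of PBS, load, and elute in roughly 0.2 mL portions. I'll read activity and fluorescence in each and keep the best 1 mL or so where they coincide. That goes through a sterile 0.22 µm PVDF syringe filter. Thin-layer chromatography will tell me about free metal, though nothing about clumping.

Next I'll measure the filtrate's activity per milliliter and its concentration against a dilution series of the same particles. My injection volume is dose per kilogram times body mass over that concentration. With perhaps a twentyfold drop from stock, I must check that a permitted volume holds enough activity, and enough iron if we use an iron oxide carrier for MRI.

The basis is only one particle system, and lower lung uptake is an inference. I'll recheck recovery and siRNA retention whenever our formulation changes.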